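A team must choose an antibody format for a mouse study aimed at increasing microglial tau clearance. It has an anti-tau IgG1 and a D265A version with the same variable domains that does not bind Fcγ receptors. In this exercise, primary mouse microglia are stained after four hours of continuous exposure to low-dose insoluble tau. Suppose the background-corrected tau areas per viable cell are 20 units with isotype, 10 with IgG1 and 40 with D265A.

**1. How should the formats be scored?**
Use net lowering, 1 − candidate/isotype. IgG1 scores 0.5 and D265A scores −1, favouring IgG1.

**2. Why not choose the format giving more cellular tau?**
Staining records uptake minus degradation. Without Fcγ receptor engagement, complexes apparently still get inside but are cleared poorly, so the weaker clearer looks brighter.

**3. Does this settle the choice?**
It does so only provisionally. The D265A rebound argues against masking, but evidence is sparse. Repeat across doses and three preparations, and test benefit in mice separately.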